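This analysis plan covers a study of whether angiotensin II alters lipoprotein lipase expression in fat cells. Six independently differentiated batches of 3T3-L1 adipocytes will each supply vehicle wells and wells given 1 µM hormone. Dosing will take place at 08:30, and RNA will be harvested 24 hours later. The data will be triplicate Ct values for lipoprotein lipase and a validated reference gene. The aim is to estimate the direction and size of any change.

Use a standard ΔΔCt analysis paired by batch, and retain the morning schedule. Time of day needs special planning when perirenal fat is taken freshly from rats, because the donor's light cycle and feeding affect phospholipase C β4 and, with it, the later response to angiotensin II. Such tissue is best collected from fed animals about six hours after lights-on. These adipocytes come from an established cell line, so there is no donor state at collection to carry into the dish.

Technical replicates will be averaged first. ΔCt will be the target Ct minus the reference Ct, and each batch's ΔΔCt will be its hormone ΔCt minus its vehicle ΔCt. The six values will be assessed with a two-sided, one-sample t test against zero. Their mean and 95% confidence limits will be converted to fold changes using 2^(−ΔΔCt).

Paired wells will share the same medium changes and day of differentiation. No term for dosing hour is needed, and conclusions will be restricted to this cell model.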